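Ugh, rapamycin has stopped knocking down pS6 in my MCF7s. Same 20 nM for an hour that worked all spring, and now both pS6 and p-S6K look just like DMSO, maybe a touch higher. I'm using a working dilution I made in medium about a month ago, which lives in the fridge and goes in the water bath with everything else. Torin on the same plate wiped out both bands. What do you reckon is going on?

Your working dilution has almost certainly gone off. Rapamycin degrades in medium, especially with repeated warming, and Torin working shows that the signal still depends on mTOR.

- Bin it and dilute from DMSO stock just before use. Keep single-use 20 µM aliquots in DMSO at −20 or −80 °C, and add at 1:1,000 for 20 nM.
- Run DMSO, fresh rapamycin and Torin for an hour. Expect p-S6K T389 to vanish, though pS6 can lag.
- If fresh drug fails, suspect the stock and try new powder or a neighbour's working aliquot.
- If that fails too, thaw earlier MCF7s, though resistance is unlikely.

I wouldn't read anything into the slight rise, but do repeat recent experiments that relied on that tube.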